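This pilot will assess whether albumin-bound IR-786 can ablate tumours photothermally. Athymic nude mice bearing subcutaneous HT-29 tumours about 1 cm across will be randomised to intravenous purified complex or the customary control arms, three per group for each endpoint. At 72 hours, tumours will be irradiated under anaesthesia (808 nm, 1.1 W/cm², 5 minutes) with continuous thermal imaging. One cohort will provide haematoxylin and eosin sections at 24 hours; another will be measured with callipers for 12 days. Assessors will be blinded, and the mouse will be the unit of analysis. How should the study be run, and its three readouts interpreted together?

If this pilot wrongly credited the dye, the first suspect would be heating by the laser alone. However, tissue absorbs weakly at 808 nm, and 1.1 W/cm² for five minutes should warm unpigmented skin by roughly several degrees, usually well short of the approximately 50 °C needed for rapid ablation. The customary vehicle-plus-laser arm would also reveal any such injury, so this is unlikely to mislead.

What the controls cannot reveal is the temperature at depth. The camera reads the surface, and the base of a 1 cm tumour may survive beneath a convincingly hot cap. That is plausible, but it would limit the completeness of ablation without undermining attribution to the dye. Full-depth sections and follow-up address it, provided that scab and swelling are not measured as tumour.

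The study can therefore run as planned, with vehicle, laser-only, complex-only and complex-plus-laser groups. Irradiance should be checked at the skin, the beam should cover the tumour, and body temperature should be maintained. Analgesia and humane limits need setting beforehand, since control tumours start large. Thermal imaging establishes extra heating, histology through the deep margin shows necrosis beyond the spontaneous central necrosis of controls, and callipers show whether the effect lasts. Agreement of all three, confined to the combined treatment, supports dye-mediated photothermal ablation. Heating and necrosis followed by regrowth indicate partial ablation, while no extra heating suggests too little absorbing dye at 72 hours. Twelve days without regrowth demonstrates short-term control, though not cure.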